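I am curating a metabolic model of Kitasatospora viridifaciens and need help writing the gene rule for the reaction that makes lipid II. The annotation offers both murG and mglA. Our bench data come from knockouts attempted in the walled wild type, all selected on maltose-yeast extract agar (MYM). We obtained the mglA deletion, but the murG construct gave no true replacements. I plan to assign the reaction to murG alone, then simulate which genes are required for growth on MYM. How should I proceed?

Hold that rule, because it would build a false essential gene into your simulations. Your plates tested whether a new mutant could be recovered on MYM, whereas the model asks whether it can grow there. MglA can replace MurG, and established murG mutants grow normally on MYM, even though selection there can yield none.

Repeat the deletion on LPMA. This contains 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, with 25 mM magnesium chloride and 5% horse serum added after autoclaving. Incubate at 30°C, overlay with antibiotic after about 20 hours, and allow one to two weeks. Keep restreaking on LPMA until you have marker-resistant, backbone-sensitive colonies. Use sensitive PCR to exclude surviving murG copies, then transfer promptly to MYM.

If independent mutants form normal mycelium, write the rule as "murG OR mglA" and rerun the simulations. The evidence for this medium effect is qualitative and suppressors have not been excluded, so run MYM selection alongside and consider sequencing the mutants.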